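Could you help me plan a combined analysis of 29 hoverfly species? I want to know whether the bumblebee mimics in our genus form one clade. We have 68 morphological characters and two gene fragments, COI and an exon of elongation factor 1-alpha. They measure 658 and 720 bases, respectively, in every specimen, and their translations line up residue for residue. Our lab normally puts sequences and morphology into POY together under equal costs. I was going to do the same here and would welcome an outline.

Your usual combined analysis is suitable. The thing I look for in such a design is whether morphology could steer the alignment. With length-variable ribosomal RNA, POY can choose among many gap placements and favor those that fit the morphological tree, concealing conflict. That calls for fixing positions from secondary structure first. Your fragments, however, code for proteins, have constant lengths and correspond codon by codon. Their homology is already clear, so structural partitioning would add nothing.

I would proceed as follows.

1. Do the routine quality checks. Inspect doubtful base calls, look for unexpected stop codons, and make sure species names match across the three files.

2. Load each gene as its own partition. You can read them as prealigned to save computing time, since there are no gaps to place.

3. Add the morphological matrix with a weight of one, and keep sequence costs equal.

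4. Search all the data together, using many random addition sequences followed by branch swapping. Continue until independent runs repeatedly reach the same shortest length, and take the strict consensus if several trees tie.

5. Calculate Bremer support. For each clade, this is the length of the shortest tree lacking it minus the length of the shortest tree overall.

6. Analyze each gene, both genes together and morphology alone to see where the signal comes from. Morphology may outvote the genes at some nodes, but that is ordinary character conflict, and it will remain visible as extra steps in the sequence data.

7. Check whether the mimics form a clade in the consensus. If they do, give its support and say which partitions recover it. If they do not, run a search forcing them together and report how many additional steps, if any, that requires.

You can start with the files you already have.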